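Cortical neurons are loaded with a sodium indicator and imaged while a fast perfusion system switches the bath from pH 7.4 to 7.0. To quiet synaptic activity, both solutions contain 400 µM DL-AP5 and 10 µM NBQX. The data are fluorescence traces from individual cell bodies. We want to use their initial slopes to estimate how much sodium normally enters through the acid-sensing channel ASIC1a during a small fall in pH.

The channel's contribution to each slope follows its current, approximately I/Imax = 1/[1 + 10^(n(pH − pH50))], where pH50 gives half-activation. With illustrative values of n = 3 and pH50 = 6.7, the fraction at pH 7.0 is 0.11.

Glutamate acts directly on ASIC1a and can raise pH50 by about 0.1. The fraction then becomes 0.20, nearly double. Aspartate, NMDA, AMPA and the L-isomer in DL-AP5 also potentiate the channel, so these slopes may overstate normal entry.

Three rules follow. First, remove the potentiator by repeating with 50 µM pure D-AP5 and 10 µM NBQX. Second, because only pH − pH50 matters, match pH within 0.02 units after adding drugs. Third, since both fractions approach one at pH 6.0, check for interference at pH 7.0. The evidence is limited, so compare the separate isomers yourself, and confirm that 100 ng/mL psalmotoxin-1 removes the signal.

Keep that ASIC control if you progress to oxygen-glucose deprivation, where even blockers lacking this direct action can raise extracellular glutamate and worsen ASIC-dependent death.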